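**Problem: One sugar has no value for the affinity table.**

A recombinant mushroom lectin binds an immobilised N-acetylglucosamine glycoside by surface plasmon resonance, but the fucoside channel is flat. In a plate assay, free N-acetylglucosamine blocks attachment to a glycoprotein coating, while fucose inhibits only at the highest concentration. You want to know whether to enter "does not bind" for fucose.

**Explanation:** Neither readout detects an independent site that buries the anomeric hydroxyl. Immobilisation blocks that position, and the plate reports only on sites that hold the glycoprotein. Fucose could thus match the main ligand in affinity. How common such sites are is unknown, so test your protein.

**Remedy:**

1. Measure both free sugars by isothermal titration calorimetry. Begin with 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar in matched buffer, adjusting to finish severalfold above the dissociation constant, Kd.
2. Subtract sugar-into-buffer heats and fit Kd. If n[protein]/Kd is below about 1, fix the site number n at several plausible values and check that Kd holds steady.
3. Repeat flat runs at a different temperature, since binding can give little heat.
4. Divide fucose's IC50 and Kd by the corresponding values for N-acetylglucosamine. A much larger IC50 ratio suggests separate sites.
5. Test that interpretation with N-acetylglucosamine saturating both cell and syringe. Independent fucose binding should survive.

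Pending these measurements, enter "not determined" and describe the two negative observations in a footnote.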